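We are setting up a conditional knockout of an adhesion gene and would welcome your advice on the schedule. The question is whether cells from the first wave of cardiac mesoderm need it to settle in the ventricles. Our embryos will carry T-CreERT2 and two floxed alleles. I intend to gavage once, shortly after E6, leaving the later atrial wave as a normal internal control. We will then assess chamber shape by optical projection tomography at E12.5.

Your control tissue may suffer the greater deletion. The drug will still be active when atrial progenitors leave the streak, and they express T more strongly than their ventricular predecessors. With a reporter, expect an advantage of about three to one for the later wave, although your allele may differ. Treating a day ahead of T expression would delete in few cells and might still affect atria.

First, change to Foxa2-CreERT2, which spares the atrial lineage. Mate for two hours and induce at E6 plus 21 hours.

Second, include a reporter and measure labelled over total myocardial area, chamber by chamber, at E12.5. Confirm deletion separately by PCR on dissected chambers, since floxed loci differ in efficiency and evidence for this schedule is limited.

Third, plan for a mosaic. Reporter coverage may reach only a tenth of the ventricles, with some hearts negative, so normal chamber shape would tell you little. Compare the positions of marked cells with those in heterozygous littermates. Examine outflow tract, endoderm and axial mesoderm as well, because they will also recombine.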